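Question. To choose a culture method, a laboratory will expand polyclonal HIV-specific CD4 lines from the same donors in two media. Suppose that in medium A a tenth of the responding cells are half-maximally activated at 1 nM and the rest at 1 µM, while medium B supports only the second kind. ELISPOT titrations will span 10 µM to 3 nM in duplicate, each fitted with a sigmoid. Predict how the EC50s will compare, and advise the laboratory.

Model answer. The readout sums two populations and describes them with one parameter. Any such summary is dominated by the larger population, so even a dramatic difference in the smaller one looks slight. Microscopists meet this when an enzyme pulses at one spot in a fly cell, yet appears constant once that spot is averaged with its dimming surroundings.

Here the sensitive tenth is the spot, although the other cells merely dilute its signal and do not cancel it. Near the midpoint, that tenth is fully active, so the remainder need reach only four-ninths of their maximum. This gives about 0.8 µM for A against 1 µM for B. The media would seem interchangeable, although B loses cells a thousand times more sensitive.

The EC50 of a polyclonal line thus misses a high-avidity minority, whose signature is a tail at low doses. Stopping at 3 nM cuts that tail short, and a single sigmoid smooths over what remains. The laboratory should continue to about 10 pM, plate enough cells to see a few percent of maximum, and compare the lowest concentrations yielding twice background. It should then verify that backgrounds are similar and that A's advantage remains when each curve is divided by its top response.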